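This entry is for finding markers of rare fluorescent cells by sorting them from whole zebrafish larvae and comparing their RNA with whole-animal RNA. Taking the most enriched genes as markers can point to the wrong organ. When GFP-labelled neuromast and olfactory accessory cells from five-day larvae are compared by microarray with mixed-stage whole larvae, pancreatic enzymes top the list. Real markers can turn up around ranks 100 to 150, and established ones can fall lower still. This can happen even with gating on GFP versus the phycoerythrin (PE) channel and inspection of the sorted cells by microscopy.

One possibility is that pancreatic cells enter the gate through autofluorescence or weak reporter expression. Alternatively, younger animals in the reference may dilute its pancreatic transcripts, making ordinary carry-over of cells or RNA look like enrichment. In either case, a ratio against whole-animal RNA masks target genes that are also expressed elsewhere, so weak enrichment does not mean absence.

Before profiling, run transgenic larvae and reporter-negative siblings through the same gate to see whether it admits autofluorescent cells. Measure elastase 2 and a known target marker by qPCR in whatever each sort collects, in same-age whole larvae and in your intended reference.

If elastase is enriched only against the intended reference, switch to the same-age one. If enrichment persists, first try tightening the gate when siblings give positive events, or removing the viscera when they do not. Confirm that elastase falls while the target marker holds.

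Once you have a ranking, annotate the leading genes by tissue and treat a block from one unrelated organ as suspect. Note where known, tissue-restricted markers fall, and try their ranks as a first guide to how deep to search. One way to validate candidates is whole-mount in situ hybridization, which shows where a transcript lies in the intact animal. Running qPCR on sorted RNA cannot tell you which cells supplied it.

Pancreatic dominance is established for one reporter line under the conditions above. With other lines, stages or species, or with RNA sequencing, take the cheap precautions of matching the reference by age and annotating hits by tissue anyway, but run the qPCR check before committing to dissection. Working down from the top of the list is reasonable when elastase is not enriched and no unrelated organ dominates. By default, sample candidates through at least the first 150 or so genes, and call one a marker only after seeing it in the target cells of intact animals.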